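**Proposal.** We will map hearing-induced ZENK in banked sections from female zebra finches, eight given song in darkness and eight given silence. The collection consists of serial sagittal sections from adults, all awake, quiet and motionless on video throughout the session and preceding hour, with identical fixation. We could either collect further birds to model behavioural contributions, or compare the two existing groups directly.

**Review.** Most readers will first think of expression driven by singing, but female zebra finches do not sing.

The design does recall cases where a measure responds both to a stimulus and to the subject's reaction, so that the more reactive group looks more sensitive. Playback can make half or more of these birds hop, even with the lights off, and hopping induces ZENK around the song nuclei that can pass for an auditory response.

For that to happen, however, the groups must differ in movement. Your birds are motionless in both conditions over the relevant period, so there is no such difference to model, and further animals would correct nothing. I support the second option. Compare the existing groups region by region, and call a region hearing-responsive where listeners exceed controls.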